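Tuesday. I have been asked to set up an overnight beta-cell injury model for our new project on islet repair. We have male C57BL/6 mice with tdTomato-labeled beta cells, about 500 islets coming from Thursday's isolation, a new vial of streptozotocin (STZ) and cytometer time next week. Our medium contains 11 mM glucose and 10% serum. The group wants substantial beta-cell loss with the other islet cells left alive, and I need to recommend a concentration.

My first thought is to dose generously, since STZ enters through GLUT2 and should spare the neighbors. But the window in intact islets is narrow. Over 16 hours, I should expect selective loss near 1 mM and death of almost everything at 1.5 mM. Whether the neighbors die from direct toxicity or islet collapse is unsettled. Those doses come from limited work in one laboratory, so I need my own titration.

Switching to cytokines would not solve this, because they kill both populations. A whole-islet caspase blot would not tell me which cells died.

My plan is as follows.

1. I will rest the islets for 24–48 hours, then give 70–100 per condition vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ for 16 hours.
2. Another group will get 1.5 mM with 10 micromolar olaparib, present from three hours beforehand. PARP inhibition should prevent death, showing that I can detect protection and that heavy killing is not simply rough handling.
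3. I will image the islets for disintegration, disperse them with trypsin and add back their supernatant, which holds shed dead cells.
4. I will add counting beads and a viability dye brighter than beta-cell autofluorescence, then run the cytometer.
5. After excluding debris and beads, I will count living tdTomato-positive cells, living negative cells and all dead cells. Dying cells lose the reporter, so I cannot assign them a type.
6. I will express each group as a percentage of all cells, including the dead. Each type's relative survival is its treated living percentage divided by its vehicle living percentage. The beads will show whether recovery is similar enough for that calculation.

I will recommend a dose only if beta survival falls while non-beta survival stays near one, and I will confirm it on another isolation. If both fall, I will lower it. Any move to human islets, dispersed cells or shorter exposures will need a new titration.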